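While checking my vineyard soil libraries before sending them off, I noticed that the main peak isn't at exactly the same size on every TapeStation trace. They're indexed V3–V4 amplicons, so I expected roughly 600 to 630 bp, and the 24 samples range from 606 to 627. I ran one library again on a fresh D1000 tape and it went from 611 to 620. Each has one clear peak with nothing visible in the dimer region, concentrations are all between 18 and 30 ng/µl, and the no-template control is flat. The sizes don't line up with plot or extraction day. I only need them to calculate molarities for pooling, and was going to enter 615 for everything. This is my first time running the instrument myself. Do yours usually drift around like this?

That much drift is normal, and entering 615 bp for everything is fine. D1000 sizing accuracy is specified at about 10%, and your libraries are all within 2% of 615. The 9 bp shift on your rerun shows how much the measurement alone can move, and V3–V4 length also varies naturally among bacteria. With single peaks, no visible dimers and a flat control, there's nothing to rerun.

At 615 bp, multiply ng/µl by 2.46 to get nM, which puts your libraries at about 44 to 74 nM. Using one size adds at most 2% error, comparable to ordinary pipetting. Use Qubit or similar concentrations if you have them, dilute each library to the same molarity, such as 10 nM in 10 mM Tris at pH 8.5, and combine 5 µl of each.

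Check the facility's required concentration and volume before diluting, then measure the finished pool once and send it off.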